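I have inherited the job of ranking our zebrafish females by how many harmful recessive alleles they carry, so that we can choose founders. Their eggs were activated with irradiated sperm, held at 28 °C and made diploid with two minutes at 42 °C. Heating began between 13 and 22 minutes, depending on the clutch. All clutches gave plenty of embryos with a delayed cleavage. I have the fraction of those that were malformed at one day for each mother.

I cannot blame the mothers yet, because their clutches were heated at different stages. Good stalling indicates doubling, but leaves heat damage unmeasured. Tolerance peaks for about two minutes between pronuclear fusion and first prophase, near minute 18, so a female tested at 13 or 22 could look genetically worse through timing alone.

I will locate the end of fusion in stained, unheated embryos, then repeat every female at that time. Since the size of the timing effect is uncertain, I will also split some clutches across start times. Only stage-matched groups will enter my ranking, and even those will include heat damage.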